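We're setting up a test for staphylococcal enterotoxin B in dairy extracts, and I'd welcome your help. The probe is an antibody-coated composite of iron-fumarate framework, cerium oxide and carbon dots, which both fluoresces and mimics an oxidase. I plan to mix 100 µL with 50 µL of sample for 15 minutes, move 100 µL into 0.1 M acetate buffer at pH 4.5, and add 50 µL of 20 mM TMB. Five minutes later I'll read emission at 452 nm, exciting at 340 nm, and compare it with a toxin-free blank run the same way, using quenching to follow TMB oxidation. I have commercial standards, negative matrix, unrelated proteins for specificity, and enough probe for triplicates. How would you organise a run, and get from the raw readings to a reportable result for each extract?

I first wonder whether unoxidised TMB dims the probe by itself. It might, but blanks, standards and samples receive the same large excess, and little is consumed in five minutes. Its contribution should therefore cancel, mattering only if it leaves too little fluorescence to measure.

What wouldn't cancel against buffer is the dairy extract, which travels into the final mixture. It can contribute fluorescence and reductants, and residual casein precipitates near pH 4.5. I'd therefore make blanks and standards in identically processed negative matrix, check that extracts stay clear in acetate, and spike a portion of each to reveal remaining differences. With clarified, comparable extracts, I expect those to be modest.

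I'd run triplicate matrix blanks, six to eight standards, extracts, spiked extracts, independent low and high controls, and unrelated proteins, using one well-mixed probe batch and a fixed acetate volume. I'd stagger TMB additions so every reading falls at five minutes, and include probe-free wells for background.

After background subtraction, I'd calculate (F − F0)/F0, where F0 is the matrix blank with TMB. If binding inhibits the oxidase, more toxin means less quenching and higher fluorescence, which the standards will confirm. I'd fit response against log concentration, interpolate within the working range, and correct for any dilution not shared with the standards. With controls passing and spike recovery roughly 80–120%, I'd report ng/mL of extract with its uncertainty. I'd dilute and repeat high samples, and report low ones as below detection or quantification, using three and ten blank standard deviations converted through the curve.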